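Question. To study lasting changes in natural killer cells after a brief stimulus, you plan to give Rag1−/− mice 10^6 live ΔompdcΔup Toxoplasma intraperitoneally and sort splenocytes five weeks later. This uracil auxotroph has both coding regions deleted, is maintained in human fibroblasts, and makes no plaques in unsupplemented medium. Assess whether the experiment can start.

Model answer. Reversion is the obvious concern, but deleted coding regions cannot be restored by a back mutation.

The weaker assumption is that something disabled does nothing. Disabling changes often leave a little function, which favourable surroundings magnify. A fluorescent reporter with one supposedly essential splice base altered can still light many cells, probably because strong neighbouring sequence and abundant plasmid make poor splicing sufficient.

This parasite can still salvage uracil, which mouse tissues probably provide, and the host has no adaptive immunity to contain it. It increases roughly tenfold in 12 days while remaining auxotrophic, and the mice die in the third week. The stimulus would not be brief, and there would be no cells to sort.

Failure to grow without supplement therefore does not establish non-replication in mice. First measure the rescue threshold beside cps1-1, which Rag1−/− mice reportedly survive. Give washed parasites in fibroblasts zero or 0.25–512 µM uracil, and count parasites per vacuole at 32 hours. ΔompdcΔup starts dividing near 1 µM, and cps1-1 near 32 µM. Take the stricter auxotroph into a five-week pilot with humane endpoints.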